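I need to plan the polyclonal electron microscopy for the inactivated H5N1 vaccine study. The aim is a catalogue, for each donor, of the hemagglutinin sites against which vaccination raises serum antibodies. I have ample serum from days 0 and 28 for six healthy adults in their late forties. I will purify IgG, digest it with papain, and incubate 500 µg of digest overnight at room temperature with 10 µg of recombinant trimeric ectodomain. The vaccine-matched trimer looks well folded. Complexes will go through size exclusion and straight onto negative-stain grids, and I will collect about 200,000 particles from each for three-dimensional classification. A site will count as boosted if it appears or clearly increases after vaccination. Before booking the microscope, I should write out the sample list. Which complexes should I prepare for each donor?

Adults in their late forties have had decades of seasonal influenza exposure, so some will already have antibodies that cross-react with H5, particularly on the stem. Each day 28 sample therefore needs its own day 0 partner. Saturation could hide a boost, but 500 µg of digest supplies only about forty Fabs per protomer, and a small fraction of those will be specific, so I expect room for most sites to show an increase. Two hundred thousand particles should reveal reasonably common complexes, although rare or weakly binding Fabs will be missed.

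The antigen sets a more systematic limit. Which Fabs count as weak binders depends on the hemagglutinin I offer them, and much of these donors' memory was selected on seasonal strains. A B cell can respond to H5 through many weak contacts at once, whereas a papain Fab must hold on with one site while the column removes free Fab. At a dissociation rate of 0.01 per second, essentially none would remain after half an hour. Vaccination could therefore raise an antibody that is invisible on H5 yet stays bound to the strain that first elicited it. I cannot work out how often this happens, and the experimental evidence is thin, but a catalogue has to allow for it.

H1 is the seasonal subtype most closely related to H5, so I will add one H1 trimer from the donors' childhood, around 1977 to 1986, and one from around 1999. Day 0 and day 28 digests will each go with each of the three trimers separately, making six complexes per donor and thirty-six overall. I will compare days within each antigen and combine the boosted sites, checking any seen only on H1 by competition assays on the paired sera.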